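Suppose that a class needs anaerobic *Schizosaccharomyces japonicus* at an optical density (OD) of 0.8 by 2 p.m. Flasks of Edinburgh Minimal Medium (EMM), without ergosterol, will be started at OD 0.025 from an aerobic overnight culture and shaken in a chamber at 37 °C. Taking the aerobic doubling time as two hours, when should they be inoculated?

The missing ergosterol is no obstacle, since this yeast uses hopanoids in place of sterols.

Notice, however, that the rate comes from one condition and the timetable is for another. A calculation of this kind silently assumes that growth continues unchanged, and reserves carried by the inoculum can briefly make that look true. Five doublings give ten hours, hence a 4 a.m. start. If growth lags or stops without oxygen, that estimate is too short and the class has too few cells.

Anaerobic growth in EMM at 37 °C can approach aerobic rates, but results differ between laboratories and the reason is unknown. The schedule must therefore come from a local pilot. Grow a preculture in oxygen-purged EMM inside the chamber to the end of exponential phase, then inoculate test flasks from it. Do likewise with yeast extract with supplements (YES), and run both media in air too. If anaerobic EMM alone fails, use YES.

In the chosen medium, measure the lag, confirm that exponential growth extends to OD 0.8, and fit ln(OD) against time for the slope μ. Inoculate from an anaerobic preculture, allowing lag + ln(32)/μ before class.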